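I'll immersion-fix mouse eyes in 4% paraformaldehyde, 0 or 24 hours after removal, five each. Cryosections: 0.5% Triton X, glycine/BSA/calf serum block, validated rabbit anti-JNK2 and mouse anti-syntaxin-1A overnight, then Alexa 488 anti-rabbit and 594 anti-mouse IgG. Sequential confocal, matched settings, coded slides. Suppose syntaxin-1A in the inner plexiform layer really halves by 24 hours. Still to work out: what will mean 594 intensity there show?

Indirect immunofluorescence assumes that the tissue contains little immunoglobulin recognizable by the secondary antibody. Unperfused mouse eyes retain mouse IgG, which this block will not mask, so the 594 secondary will label it. However, the blood-retinal barrier normally confines retinal IgG largely to vessels. These occupy at most a few percent of the inner plexiform layer, whereas syntaxin-1A is abundant throughout its neuropil. A constant background of roughly 10% of the fresh specific signal would only shift the measured ratio from 0.50 to about 0.55.

Barrier failure over 24 hours could let IgG spread and raise background selectively in the delayed group. Erasing the decline would require added fluorescence equal to half the original syntaxin signal. An enucleated eye has no circulation to replenish plasma, retinal vessels hold little, and choroidal IgG must cross the outer retina, so that much is unlikely.

Mean 594 intensity should therefore fall clearly, to roughly half the fresh value or slightly above, around 50 to 60% with unsaturated imaging. Bright capillary profiles should be excluded from the measured regions, and subtracting sections lacking the mouse primary at each time point should bring the ratio closer to one half.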